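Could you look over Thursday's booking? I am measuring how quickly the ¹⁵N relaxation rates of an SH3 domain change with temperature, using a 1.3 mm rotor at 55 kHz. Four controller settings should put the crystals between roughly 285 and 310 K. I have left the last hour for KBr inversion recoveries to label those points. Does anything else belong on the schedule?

Book more calibration time. KBr relaxation can land 10 K from its shift reading and stretch your range by half while matching the controller. Not every lab finds this, so test yours.

1. Record both KBr observables at your four settings, keeping spinning and gas flows unchanged. The drift-corrected shift moves −0.025 ppm/K from a known slow-spinning temperature.
2. Repeat with sealed neat methanol. Its peak separation Δ, in ppm, gives kelvin as 409.0 − 36.54Δ − 21.85Δ².
3. Use methanol's scale if another span matches within 1–2 K. If no pair agrees, report slopes on every scale.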